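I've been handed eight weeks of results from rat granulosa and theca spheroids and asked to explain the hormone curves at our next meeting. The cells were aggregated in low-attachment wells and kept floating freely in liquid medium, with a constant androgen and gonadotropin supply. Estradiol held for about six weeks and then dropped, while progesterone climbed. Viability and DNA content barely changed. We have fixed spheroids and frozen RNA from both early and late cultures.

My first thought is luteinization. The timing does remind me of coated calcium alginate implants, where estradiol can fade from roughly day 40-60 with progesterone flat and the cells still alive. There I would suspect the gel first, possibly through calcification. Not every lab sees that, so I would check such implants weekly for 90 days.

But these spheroids have only ever floated in liquid medium. They have no surrounding gel to blame, and climbing progesterone is just what I'd expect from cells turning luteal. I'll do the normal workup.

First I'll express each hormone as output per day per unit of DNA, then plot the progesterone-to-estradiol ratio for each independent preparation. Next I'll compare early and late RNA, looking for less aromatase and more Star and Cyp11a1 expression. I'll also examine the fixed spheroids for enlarged cells with abundant lipid droplets. Stable DNA and viability already make cell loss unlikely.

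At the meeting I'll present luteinization as the working explanation, with those markers as its test.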